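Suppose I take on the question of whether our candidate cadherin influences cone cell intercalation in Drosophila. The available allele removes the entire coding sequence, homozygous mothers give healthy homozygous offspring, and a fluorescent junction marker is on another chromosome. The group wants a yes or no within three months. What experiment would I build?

Leftover protein is the usual objection, but a complete deletion in both mother and offspring disposes of that. More troubling is that in such a fly every cell is equally deprived. If rival contacts are decided by which holds better, as they probably can be, a shared handicap may decide nothing. The polar and equatorial cone cells could meet on schedule, and I would answer no for a cadherin that does have influence. The evidence for this comes from just two other adhesion proteins, so it remains a possibility to test.

A credible no requires that loss from selected cells be harmless too. Alongside homozygotes, I'll make small, marked FLP/FRT clones of the deletion. Once intercalation is normally complete, I'll count defective clusters separately for mutant cells that lose contact, gain contact or surround the quartet, splitting each class by whether one or both partners are mutant. Wild-type clusters in the same eyes will set the baseline. I'll answer no only if all those classes are well sampled and normal.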